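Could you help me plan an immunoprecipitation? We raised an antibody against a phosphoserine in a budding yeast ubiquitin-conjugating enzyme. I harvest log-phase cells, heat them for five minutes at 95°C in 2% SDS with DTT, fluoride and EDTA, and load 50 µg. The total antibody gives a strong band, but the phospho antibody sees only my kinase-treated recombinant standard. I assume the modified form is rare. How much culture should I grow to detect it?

Most people would scale up and immunoprecipitate, but enriching from that extract may just repeat the blank. Heating cells in SDS can abolish a phospho signal while sparing total protein, even with inhibitors. Your standard never underwent extraction, so it cannot expose this loss.

First split one culture, pellet at 4°C and freeze in liquid nitrogen. Extract one pellet as before. Give the other 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors. Beat with 0.5 mm glass beads for three one-minute rounds, cooling between them. Add SDS loading buffer, then heat only half at 95°C for five minutes.

Blot 50 µg of all three preparations together and compare phospho-to-total ratios. If beads recover a band, confirm its absence in a viable site mutant. If heating removes it, stop heating. Should everything stay blank, spike your standard in before lysis to check recovery, then consider enrichment.

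Evidence for this loss comes from one site, so let your comparison decide.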